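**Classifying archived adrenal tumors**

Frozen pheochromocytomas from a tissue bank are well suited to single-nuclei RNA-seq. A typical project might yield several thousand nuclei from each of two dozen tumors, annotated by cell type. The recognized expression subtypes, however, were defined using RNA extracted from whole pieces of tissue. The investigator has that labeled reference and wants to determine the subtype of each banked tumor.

Build each tumor's profile from its neoplastic nuclei alone. Identify them by markers and inferred copy-number changes, sum their raw counts, and then normalize, correct for platform and project onto the reference.

Including every nucleus seems closer to whole tissue, but nuclei are not necessarily recovered in proportion to the RNA their cells supply. Cortical, stromal and immune nuclei can therefore draw a tumor away from its subtype. Keep the all-nuclei sum only for comparison. This default has not worked equally well everywhere, so test both versions against matched bulk samples.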